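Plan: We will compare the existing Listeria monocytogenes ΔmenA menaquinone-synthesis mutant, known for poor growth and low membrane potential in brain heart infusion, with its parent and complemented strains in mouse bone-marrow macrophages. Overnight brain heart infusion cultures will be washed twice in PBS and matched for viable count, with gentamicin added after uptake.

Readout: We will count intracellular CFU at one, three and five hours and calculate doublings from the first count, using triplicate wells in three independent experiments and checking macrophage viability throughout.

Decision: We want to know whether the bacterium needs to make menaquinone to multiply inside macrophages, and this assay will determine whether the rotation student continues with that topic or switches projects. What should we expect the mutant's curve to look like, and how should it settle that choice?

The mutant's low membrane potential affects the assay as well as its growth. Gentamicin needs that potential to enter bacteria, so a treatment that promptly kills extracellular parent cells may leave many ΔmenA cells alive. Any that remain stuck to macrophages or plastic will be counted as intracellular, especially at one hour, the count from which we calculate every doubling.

A killing test without macrophages will settle that, but we also need to ask whether the mutant actually arrives without menaquinone. Brain heart infusion is made from animal tissue and may supply some, and PBS will not wash a lipid out of membranes. Because the molecule is recycled, a small reserve could support the few doublings we are watching. Poor growth in broth does not exclude this, since demand inside a macrophage may be lower.

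The curve could therefore look just like the parent's even if sustained multiplication requires synthesis, and that result should not end the project. We should grow the strains in defined medium with ample menaquinone and with a dose titrated to limit the mutant's yield while preserving viability, then run the assay with and without menaquinone added back. If only the depleted mutant lags and adding it back restores growth, the student continues. Failure without rescue leaves the cause open. The student should switch only if depleted cells keep pace with the parent over a longer time course.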